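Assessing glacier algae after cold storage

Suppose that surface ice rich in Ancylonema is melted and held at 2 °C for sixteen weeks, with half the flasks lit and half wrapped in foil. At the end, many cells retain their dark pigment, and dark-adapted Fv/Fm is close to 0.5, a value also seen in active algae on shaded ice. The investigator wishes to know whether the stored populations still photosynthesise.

Neither colour nor Fv/Fm settles the question, since both can persist when photosystem II no longer sustains detectable electron transport. Activity must be tested under illumination with a rapid light curve.

Apply nine 20-second steps, rising to about 3,500 µmol photons m⁻² s⁻¹ for these heavily pigmented cells. At each irradiance E, measure steady fluorescence F and maximum fluorescence Fm′, then calculate rETR = 0.5 × E × (Fm′ − F)/Fm′. Describe a population as active only when this transport rate is measurable. Where no curve was obtained, state simply that variable fluorescence was still detectable.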